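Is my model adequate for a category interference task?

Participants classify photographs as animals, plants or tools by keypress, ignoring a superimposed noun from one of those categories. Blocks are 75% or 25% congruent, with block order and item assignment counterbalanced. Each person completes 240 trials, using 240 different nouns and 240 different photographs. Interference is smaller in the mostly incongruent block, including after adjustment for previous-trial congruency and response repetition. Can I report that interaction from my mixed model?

Yes, keep your model and report the congruency-by-block estimate with its confidence interval.

The time to distrust such an analysis is when a few distractors recur. A returning word retrieves the response made at its last appearance, even several trials back, and the block proportions determine how often that response helps on congruent and incongruent trials. That can create the entire interaction, so one would add a predictor for whether the retrieved and required responses match.

You have 240 nouns for 240 trials. No word has an earlier appearance, so there is nothing to code.

Apply your planned error exclusions and fit `cong * block_type + cong * prev_cong + response_repeat`, with random effects for participants and items. Give the interference effect for each block as well. The difference is consistent with adaptation to the block, although this model alone does not identify the mechanism.

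Even with recurring words, evidence for the retrieval explanation varies across labs. If you later reuse nouns, test it by comparing fits with and without the match predictor.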